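A hasty reader, seeing an engineered fungus decline both in lung, where its test gene is repressed, and in brain, where it is active, might decide that repression matters little. But in the brain the fungus overexpresses the gene, which probably carries its own cost. Using the brain as the baseline discounts a real lung effect.

Albumin can be dismissed just as wrongly. It activates a proton channel, yet seems inert in cultured cells bathed in a zinc chelator, which has already made the channel easier to open. Neither reference condition is neutral.

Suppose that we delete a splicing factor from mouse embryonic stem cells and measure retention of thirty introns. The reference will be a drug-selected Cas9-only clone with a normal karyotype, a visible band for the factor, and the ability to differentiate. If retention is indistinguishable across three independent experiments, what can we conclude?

This reference is also an experimental product, and whatever change it shares with the test group becomes invisible. Like the brain or the chelator bath, the clone may already lean towards the treated state, in this case by having too little factor. We could then call introns independent that normally respond.

Selected clones can remain functional with much less protein than their parents, although the evidence is thin and comes from other cells. Quantify the factor against serially diluted parental lysate, and measure retention in parental cells. If the control matches, known targets respond, and acute depletion agrees, the null supports little influence under these conditions. If its level is low or unknown, report only that these clones did not differ, leaving regulation at normal levels open.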